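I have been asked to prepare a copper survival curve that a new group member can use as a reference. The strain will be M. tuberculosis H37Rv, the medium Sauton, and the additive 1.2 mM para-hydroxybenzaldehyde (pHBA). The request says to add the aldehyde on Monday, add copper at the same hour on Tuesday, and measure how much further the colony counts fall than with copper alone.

Is there any reason to change Monday's addition? A routine pretreatment causes trouble when it is applied to an aldehyde that it doesn't suit. Methylglyoxal is the one I remember: it increases killing when it goes in with copper, but people who have added it early find extra survivors. An unfamiliar aldehyde, strain or medium would also make me run both timings.

Here, though, the only compound is pHBA, and I will be using H37Rv in Sauton. A 24-hour lead at 1.2 mM is exactly the condition known to sensitize these cultures. That holds whatever lies behind the timing effect, so a simultaneous arm would add nothing that this curve needs.

I do need several copper concentrations, since sensitivity shifts from run to run. I also need untreated, copper-only and pHBA-only cultures kept on the same clock, so that I can separate the combination's effect from that of either ingredient.

I will follow the request as written, with pHBA on Monday, copper on Tuesday, and plating after 10 days at 37°C.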